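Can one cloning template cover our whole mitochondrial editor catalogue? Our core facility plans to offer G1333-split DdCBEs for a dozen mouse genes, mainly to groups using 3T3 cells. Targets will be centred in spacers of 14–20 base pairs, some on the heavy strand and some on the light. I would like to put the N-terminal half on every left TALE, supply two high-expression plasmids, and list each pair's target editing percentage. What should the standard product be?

Those percentages would underrate good sites built the wrong way round and flatter active pairs that also edit elsewhere.

Assign halves by strand. Heavy-strand cytosines need G1333-C on the light-strand TALE, and light-strand cytosines need it on the heavy-strand TALE. My own hunch is that this reflects how the assembled enzyme meets the helix. Confirm your choice by sequencing both orientations a week after transfection.

Strong expression causes stray mitochondrial edits at several to about fifteen times background. Join the monomers with T2A and put a 3′K19 hammerhead ribozyme between the stop codon and polyadenylation signal. That brings transient off-target editing to background, with two- to threefold less target editing. Compare both formats with untreated cells across the whole mitochondrial genome.

Customers needing high loads can usually get them by expressing the linked editor stably for at least four weeks, then resequencing. Anyone working outside 3T3 cells should repeat both comparisons, as the benefits may not transfer. Stock the better orientation in the linked ribozyme format wherever mean and worst-site off-target editing both fall.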